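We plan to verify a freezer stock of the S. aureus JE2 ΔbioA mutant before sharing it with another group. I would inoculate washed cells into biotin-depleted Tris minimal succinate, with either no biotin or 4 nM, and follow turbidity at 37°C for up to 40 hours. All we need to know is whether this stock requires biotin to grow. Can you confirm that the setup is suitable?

Your setup is suitable. Temperature becomes a concern when you ask whether the wild type, which makes biotin, grows faster with an extra supply. In your medium, wild-type JE2 doubles in about a third less time with 4 nM biotin at 30°C but shows no detectable gain at 37°C. That result varies across labs, so anyone studying it should check their own strain and medium at both temperatures.

Your stock lacks bioA and cannot synthesize the vitamin. Its requirement persists at 37°C, so you are looking for growth versus no growth, and the optimum won't hide that.

Do take care over background biotin. Stir the autoclaved medium with 0.01% (v/v) streptavidin agarose at 4°C for at least 18 hours, and remove the beads through a sterile 0.2 µm filter before adding any supplements. Wash the overnight culture once, dilute to OD600 0.0001, and inoculate both conditions in triplicate. Go ahead at 37°C, and accept the stock as biotin-dependent if only the supplemented wells grow.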